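When you follow the degradation of pyrene end-labelled poly(ester amide) nanoparticles by fluorescence, the I_III/I_I ratio rises. The usual expectation is a fall, as pyrene leaves a hydrophobic core for water. Instead, intact particles start at a water-like value of about 0.6, and hydrolysis by base or proteinase K adds roughly 0.06 to 0.08.

Under continuous monitoring with proteinase K at 37 °C, the ratio peaks and then slips partway back. At the peak, the dynamic light scattering (DLS) count rate is still about a third of its starting value, so do not treat the peak as completion. DLS sizes are unreliable from then on.

One guess is that intact particles hold pyrene in polar surroundings and degradation moves it somewhere less polar. Alternatively, cleavage beside the label may release fragments with a different intrinsic ratio, so that the signal reports label release rather than bulk breakdown. The following procedure works in either case.

1. Use purified particles stabilized with poly(vinyl alcohol) as your default, precipitating from acetonitrile into a 0.3% (w/v) aqueous solution of the stabilizer. The formulation is working if repeat baseline readings agree to about 0.01.
2. Dilute the particles to about 6.5 µg/mL in purified water. Excite at 339 nm and divide the intensity at 387 nm by that at 376 nm.
3. Start with a hydrolysed control to find the direction of response. Read triplicates with and without 2 mM NaOH, before and after 24 hours at 37 °C, alongside DLS. The control is working if only the treated samples shift and lose count rate. Do not assume that enzyme runs will end at the same value.
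4. Add proteinase K to fresh particles at about 167 µg/mL and record a full time course at 37 °C. Sample frequently at first and continue past the peak, which takes roughly one to ten hours depending on the polymer.
5. Rank degradation rates by time to the peak, with earlier meaning faster. This gives the same ranking as DLS, but it gives neither the percentage degraded nor the completion time.

This behaviour holds for dilute, stabilized particles of pyrenylmethyl-ended poly(morpholine-2,5-dione)s based on valine, isoleucine or phenylalanine in purified water, though the base response is established only for phenylalanine. It isn't established for polyesters such as PLGA, other linkers or enzymes, drug-loaded particles, buffers or serum. The usual expectation remains right for free pyrene leaving a hydrophobic micelle core, where the ratio falls.

For these polymers, if your hydrolysed control rises and loses count rate while the blanks hold steady, rank by time to the peak. If the blanks drift equally or nothing shifts, rely on DLS.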